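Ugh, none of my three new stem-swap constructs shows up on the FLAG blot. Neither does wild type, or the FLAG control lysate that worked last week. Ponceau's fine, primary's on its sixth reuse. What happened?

Your primary has most likely worn out. The control lysate vanished too and the transfer is fine, so this blot says nothing about your constructs yet.

Keep the membrane. Wash it in TBST and reprobe with fresh anti-FLAG, typically 1:1,000 for M2, for an hour at room temperature or overnight at 4 °C. There's no need to strip it. Use freshly diluted secondary too, and check the other suspects while it incubates:

- The secondary could be wrong or inactive. Confirm the species (M2 needs anti-mouse) and keep azide out of its buffer, since that inhibits HRP.
- The ECL or imaging could have failed. Add 1 µL of secondary stock to about 200 µL of mixed ECL and image it. It should glow strongly. If it doesn't, repeat with borrowed ECL, then borrowed secondary, and check the imager settings.

If the reprobe is blank, dot 1 to 2 µL of control lysate onto nitrocellulose and probe with someone else's working antibodies. A signal points to your antibody stocks, while none suggests degraded lysate. If only the control comes back, look at transfection or lysis, since wild type is missing too.

For next time, store reused primary at 4 °C in BSA with 0.02% azide, and retire it after three or four blots.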